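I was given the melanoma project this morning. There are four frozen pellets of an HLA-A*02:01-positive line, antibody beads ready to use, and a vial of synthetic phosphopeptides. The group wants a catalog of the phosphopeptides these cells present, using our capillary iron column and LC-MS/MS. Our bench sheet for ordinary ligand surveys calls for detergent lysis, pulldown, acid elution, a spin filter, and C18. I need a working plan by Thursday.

The cleanup is my biggest decision. C18 can let polar peptides escape while concentrating detergents and polymers that suppress the signal. Keeping acetonitrile low to exclude β2-microglobulin could also cost up to a fifth of the peptides from such a hydrophobic allele. I will replace both filter and C18 with a hydrophilic interaction (HILIC) tip.

1. I don't want DNA clogging the capillary, so I will lyse with 100 U/mL Benzonase and 2 mM MgCl₂. Our inhibitors should be EDTA-free to keep magnesium available.

2. After the pulldown, I will spike the eluate with the synthetic phosphopeptides and dry it.

3. I will pack 10 µL polyhydroxyethyl aspartamide (12–20 µm, 200 Å) over glass fiber at 350 × g. My binding solvent is 90% acetonitrile with 20 mM ammonium formate, pH 3. The tip gets 100 µL each of 0.5% formic acid, binding solvent, 200 mM ammonium formate, and water, then binding solvent twice.

4. The peptides go into 10 µL of 200 mM ammonium formate, followed by 90 µL acetonitrile. I will load, wash with 100 µL binding solvent, and elute twice with 100 µL of 50% acetonitrile/0.2% acetic acid. Unbuffered formic acid would bring proteins off too.

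5. An unenriched aliquot will show me polymer ladders, β2-microglobulin, and how much sample to enrich.

6. Free carboxylates bind iron, so I must esterify. After drying the eluate, and twice more from methanol, I will add 80 µL anhydrous 3 M methanolic HCl in the hood, wait 15 minutes, dry, and repeat. Conversion should be nearly complete, and waiting longer adds side products.

7. I will load Fe-NTA at 0.5 µL/min in 50 µL of 1:1:1 methanol/acetonitrile/0.01% acetic acid. The search needs +14.0157 Da on Asp, Glu, and C-termini, and my standards will report recovery and conversion.

Support for HILIC is unreplicated and concerns total HLA peptides, so I will divide one pellet's eluate between both cleanups.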